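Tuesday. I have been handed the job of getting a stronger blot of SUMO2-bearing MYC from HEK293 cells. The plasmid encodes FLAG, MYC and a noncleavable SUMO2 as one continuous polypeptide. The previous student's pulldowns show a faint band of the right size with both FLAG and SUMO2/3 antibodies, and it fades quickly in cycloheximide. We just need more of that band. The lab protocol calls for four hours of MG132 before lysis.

I will keep the MG132 step as written. The protein turns over quickly, and MYC is a familiar proteasome substrate, so slowing its destruction should give me more.

I would hesitate if a fused ZNF451 module were attaching the SUMO. Proteasome inhibition can lower that kind of modification, probably by using up free SUMO2/3. There I would start without the drug and test it separately, since the evidence is sparse and labs disagree. I would also need both SUMO-interacting motifs mutated for an inactive control, as single mutants can keep working in cells.

But this plasmid encodes SUMO2 within the chain itself. Every full-length molecule leaves the ribosome already carrying it, so the band I want does not depend on the free pool. There is no module to inactivate, either.

I will express for 24 hours, add 20 µM MG132 for four hours, pull down FLAG and probe with both antibodies. The usual vehicle well will show how much I gained.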